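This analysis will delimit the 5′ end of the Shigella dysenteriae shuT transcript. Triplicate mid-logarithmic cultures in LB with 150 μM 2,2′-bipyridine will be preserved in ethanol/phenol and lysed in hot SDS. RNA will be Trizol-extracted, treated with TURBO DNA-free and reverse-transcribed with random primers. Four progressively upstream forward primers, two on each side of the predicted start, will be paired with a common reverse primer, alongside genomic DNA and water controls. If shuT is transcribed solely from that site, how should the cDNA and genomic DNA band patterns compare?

Let's draw the predicted start, with two forward primers upstream, two downstream and the common reverse primer inside shuT. Genomic DNA contains every binding site. The cDNA contains only what was transcribed, and iron chelation by bipyridine should relieve Fur repression and give us plenty of it.

What if genomic DNA survives into the RNA? Our water control wouldn't reveal that. However, enough would have to survive both Trizol and DNase to give visible bands, which is unlikely with a thorough digestion. It would also support all four reactions, so it wouldn't produce a clean boundary at the predicted start. Blank upstream lanes are therefore an internal check, and a reaction without reverse transcriptase would settle any unexpected bands.

We should also ask whether genomic DNA is a fair comparator. It proves that the primers work, but it is intact, whereas random-primed cDNA underrepresents long stretches and extreme 5′ ends. That bias doesn't cancel, and our upstream products are the longest. Still, with well-preserved RNA and products of a few hundred bases, we would expect gradual weakening at most. Abrupt loss between neighbouring primers would require much more severe damage or a strong block to reverse transcription.

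So we expect four genomic DNA bands, increasing in size as the forward primer moves upstream. The cDNA should give only the two shorter products, matching their genomic counterparts in size, and water should give none. That brackets the 5′ end approximately between the two middle primers, while the exact nucleotide would require 5′ RACE or primer extension.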